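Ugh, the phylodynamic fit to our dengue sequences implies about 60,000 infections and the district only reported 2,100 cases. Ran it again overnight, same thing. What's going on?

Quite possibly nothing is wrong. Your model estimates infections, while the district counts people who fell ill, sought care and were reported. Roughly three quarters of dengue infections are inapparent, so 60,000 infections might mean 15,000 illnesses, and 2,100 reports would be about one in seven of those. That's believable for passive surveillance.

The rerun shows that the result is repeatable, but any bias would repeat too. Look at the credible interval first, then check the three things most likely to inflate the estimate:

- The sequences may represent a larger area than the district, because imported lineages bring diversity that looks like a big local epidemic. Build a quick tree with regional sequences from GenBank. If yours fall into separate clusters, fit the main local ones individually, and always keep serotypes apart.
- The priors may be setting the size. Run the model sampling from the prior only, and see whether you get a similar figure. A clock rate that's too slow inflates coalescent population sizes, as does a low sampling proportion in a birth-death model. Try plausible alternatives, with a generation time of about two to three weeks to include the mosquito stage.
- The two totals may cover different things. Make sure the dates match, since the tree can reach back well before the reporting period. Check also that you summed new infections, because adding up daily prevalence counts each person several times.

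The best independent test is serology. Divide 60,000 by the district's population and compare that attack rate with any local estimate of seroconversion or recent infection, bearing in mind that ordinary IgG prevalence includes earlier epidemics. Failing that, use published underreporting factors for your region, checking whether they refer to all infections or only symptomatic ones.

If those checks hold up, report the estimate with its interval as about 29 infections per reported case, and explain that this includes people who never felt ill.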